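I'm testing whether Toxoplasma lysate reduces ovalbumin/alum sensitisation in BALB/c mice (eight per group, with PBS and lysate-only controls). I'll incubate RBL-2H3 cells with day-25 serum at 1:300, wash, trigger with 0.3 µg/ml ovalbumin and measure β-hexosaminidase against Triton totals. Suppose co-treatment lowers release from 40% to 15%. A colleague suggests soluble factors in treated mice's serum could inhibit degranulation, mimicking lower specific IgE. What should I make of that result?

The RBL assay works in two separate stages. During sensitisation, IgE from the serum binds the cells' high-affinity receptor, FcεRI, and stays there because it dissociates very slowly. Washing then removes unbound material, and ovalbumin triggers release by cross-linking whichever receptors carry ovalbumin-specific IgE. The serum is therefore gone by the time the cells degranulate.

For your colleague's explanation to work, an inhibitor would have to be active at a 300-fold dilution, leave an effect that outlasts the wash, and still be strong enough to remove over half the response. That is a lot to ask. Circulating cytokines such as IL-10 or interferon-γ would typically be diluted to a few picograms per millilitre or less, as a rough estimate, well below the concentrations normally needed to suppress mast cells. Free IgG that could intercept ovalbumin is washed away before you add the antigen, and monomeric IgG is poorly retained by the cells' low-affinity IgG receptors. Both groups also contribute the same small amount of serum, about 0.3%, so its general effects on the cells are shared. Expressing release against Triton totals accounts for differences in cell number and enzyme content.

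I would read a fall from 40% to 15%, if it is consistent across the mice, as a substantial reduction in functional ovalbumin-specific IgE, supporting reduced sensitisation with lysate co-treatment. Sera from the PBS and lysate-only groups should give values near spontaneous release, as neither group was sensitised to ovalbumin.

Average the replicate wells for each mouse and compare the eight values per group, reporting the 25-percentage-point difference with its confidence interval. Describe it as reduced IgE-dependent degranulation, since release is not linear with antibody concentration and the percentages do not translate directly into a fold change in IgE.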